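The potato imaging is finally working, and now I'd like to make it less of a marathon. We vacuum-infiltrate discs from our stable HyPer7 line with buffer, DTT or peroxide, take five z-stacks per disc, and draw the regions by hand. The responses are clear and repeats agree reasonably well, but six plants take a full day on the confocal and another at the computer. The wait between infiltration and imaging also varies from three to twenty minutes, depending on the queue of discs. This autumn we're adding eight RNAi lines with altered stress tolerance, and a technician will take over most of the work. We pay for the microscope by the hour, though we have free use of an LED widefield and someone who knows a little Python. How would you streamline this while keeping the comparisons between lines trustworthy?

I'd move routine imaging to the widefield, provided it excites near 400 and 490 nm with green emission for both. First compare the same discs on both microscopes, including intermediate peroxide doses and untransformed tissue.

- Stagger infiltrations so every disc waits the same time, say three minutes, since the peroxide response can fade and your variable delay could mimic a line difference.
- Take one low-magnification image pair per disc at fixed settings, with two or three discs per treatment.
- Have Python subtract background, mask on the summed channels and export ratios, with overlays for the technician to check.
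- Spread about six plants per line across days, randomizing order and always including the parental line. Count plants as your replicates.
- Check that DTT reads below buffer in each line, since it can oxidize HyPer7 when redox balance is altered. If any line fails, use a labeled parental scale throughout, or ratios relative to parental buffer discs if peroxide maxima differ.

If the widefield loses small responses, use single confocal planes at a fixed depth. Check sensor brightness in the RNAi lines early, because extra transgenes can trigger silencing.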